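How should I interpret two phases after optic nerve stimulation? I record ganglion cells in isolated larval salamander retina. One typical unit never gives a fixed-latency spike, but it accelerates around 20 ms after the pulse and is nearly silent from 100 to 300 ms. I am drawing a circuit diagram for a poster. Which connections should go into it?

Responses like this arise when a shock drives many axons at once. Spikes run backward into the retina and can recruit inhibitory amacrine cells through gap junctions, producing slow suppression. The stimulation may also briefly change ganglion cells' intrinsic excitability. Your two phases could therefore have different causes, and lacking a fixed-latency spike does not prove that a neighbor drove the acceleration. Nor would a blank response to shocking the bath.

Before drawing anything, hold the unit through 100–200 shocks in control solution and again in 100 µM meclofenamic acid, which blocks gap junctions. Compare each phase with the 320 ms before the pulse. Typically the silence is lost and the acceleration survives. Since the drug evidently acted, you would have no grounds for drawing an excitatory electrical connection to this unit.

Then test 100 µM picrotoxin plus 1 µM strychnine separately. If the silence is also lost there, draw the amacrine route.

Label surviving acceleration as a possible excitability change. Support is limited and indirect, and leftover coupling, excitatory synapses or efferent fibers could contribute.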